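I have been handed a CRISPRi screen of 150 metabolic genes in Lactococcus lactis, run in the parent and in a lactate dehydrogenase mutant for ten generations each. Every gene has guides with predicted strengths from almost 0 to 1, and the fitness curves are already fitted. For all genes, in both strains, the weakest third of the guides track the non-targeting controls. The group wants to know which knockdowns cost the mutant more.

I will rank by area between the curves, averaging mutant minus parent fitness across strengths, with 95% intervals from a paired bootstrap that includes replicates. Negative scores mean the mutant suffers more.

Area can miss a gene when even weak guides deplete it heavily, because both curves then lie on the floor almost everywhere. That calls for also comparing fitted fitness at zero strength. Here, though, weak guides are harmless in both strains, so that comparison would add little. The ordinary area ranking, with false discovery control, will do.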